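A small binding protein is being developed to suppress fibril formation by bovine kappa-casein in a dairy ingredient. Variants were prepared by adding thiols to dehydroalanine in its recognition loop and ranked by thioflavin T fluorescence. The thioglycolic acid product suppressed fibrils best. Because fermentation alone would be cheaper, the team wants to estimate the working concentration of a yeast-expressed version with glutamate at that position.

The adduct's potency will not be used for this estimate, because glutamate may provide no improvement or even impair the binder. Thiol addition produces mixed D and L configurations and might shift the loop, while yeast installs only L-glutamate. How often this matters is unknown, so we will measure it. Parent, adduct, glutamate variant and chemically treated glutamate variant will be titrated side by side, with the last controlling for the reaction conditions. Costing will include chemical modification unless the encoded protein reproduces both the concentration dependence and the mechanism of inhibition.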